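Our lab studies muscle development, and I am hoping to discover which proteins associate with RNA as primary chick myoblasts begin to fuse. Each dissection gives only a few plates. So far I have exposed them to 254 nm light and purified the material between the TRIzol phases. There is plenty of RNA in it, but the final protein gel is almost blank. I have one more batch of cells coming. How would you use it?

Replace irradiation with 0.1% formaldehyde in PBS for 10 minutes at room temperature, then quench with 125 mM glycine for 5 minutes and extract as before. This should capture much more protein. UV probably links few binders, though enough to pull down their RNA. The approach is established only in HEK293T cells with a few markers, so first compare equal fractions against UV, uncrosslinked and no-RNase samples. Known binders should require RNase, while actin and histone H3 remain absent. Save UV for confirming direct contact, since fixation also catches indirect partners.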